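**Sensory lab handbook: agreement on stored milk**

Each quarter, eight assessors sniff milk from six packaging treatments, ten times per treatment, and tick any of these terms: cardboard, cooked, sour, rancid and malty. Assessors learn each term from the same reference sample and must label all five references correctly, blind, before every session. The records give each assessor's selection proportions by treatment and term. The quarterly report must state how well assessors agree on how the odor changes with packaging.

The usual approach is to correlate proportions term by term, which understates agreement when people choose different words for the same change. That calls for correlating each person's distances between samples instead. Here, common references fix what every term means, so proceed as usual.

1. Subtract each assessor's mean for each term, because the report concerns changes between treatments.
2. Correlate matching cells for every pair of assessors, because their columns mean the same thing.
3. Report the mean Pearson correlation, because it summarizes agreement across the panel.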